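Can a subset outnumber its total? In tumours after vaccination against a self antigen, T cells making a cytokine can outnumber those caught by a receptor-binding probe meant to find them all. The impaired cells probably have too few or too weak receptors to hold the probe. Any total defined by a label depends on ailing cells keeping that label.

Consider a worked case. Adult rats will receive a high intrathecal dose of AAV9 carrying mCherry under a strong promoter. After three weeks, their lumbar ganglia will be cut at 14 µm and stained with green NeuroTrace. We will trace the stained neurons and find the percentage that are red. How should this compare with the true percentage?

Here too, one label defines the total, but this time the second is scored only within that total, so the error runs the other way. Cells stressed enough to lose the first never get examined for the second. NeuroTrace corresponds to the probe and mCherry to the cytokine. If the strongest expressers stain poorly, the percentage will be too low and the remaining tissue will look deceptively well.

In mice given high-dose intrathecal AAV9-GFP, some very bright neurons lack this stain, probably through disturbed protein synthesis, and satellite cell nodules replace some neurons. For rats and mCherry, this is a suspicion to test. Search the red channel for untraced cells with neuronal shape and a nucleus, and add them to both counts. If 240 of 400 traced neurons were red and the search added 40, you would report 280/440, or 64%, beside the original 60%. Have adjacent hematoxylin and eosin sections graded blind for nodules as well. An almost empty search and healthy tissue would justify using NeuroTrace alone.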